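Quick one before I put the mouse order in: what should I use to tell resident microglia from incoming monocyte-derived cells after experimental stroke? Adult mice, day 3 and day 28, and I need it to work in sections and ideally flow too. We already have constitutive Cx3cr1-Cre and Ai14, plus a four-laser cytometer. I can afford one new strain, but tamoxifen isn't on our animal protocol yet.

I'd order Ms4a3-Cre and cross it to your Ai14. It permanently labels the progeny of granulocyte-monocyte progenitors without tamoxifen and leaves microglia unlabeled, so incoming cells are still red at day 28, when they can otherwise look very like microglia. Make sure you order the constitutive Cre version. One cross gives you experimental animals, so allow about four to five months to have adults.

The main catch is that neutrophils are red too, which matters especially at day 3. For flow, gate on live CD45-positive, CD11b-positive singlets, exclude Ly6G-positive cells, then split by tdTomato, adding Ly6C and CD64 to follow maturation. A 561 nm laser is best for tdTomato, and I'd leave PE out of the panel. In sections, Iba1-positive red cells are monocyte-derived, while Iba1-positive cells without red are mostly microglia. Add Ly6G there too, since newly arrived monocytes can be weak for Iba1. Resident border macrophages will also be largely unlabeled, so use CD206 and their perivascular or meningeal position to separate them.

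Take a little blood from each mouse to measure monocyte labeling, which should be high but won't be complete, and include shams. Around the infarct, count only cells filled with tdTomato, because microglia that have eaten red cells can show puncta.

Your constitutive Cx3cr1-Cre won't separate the populations because it labels both. If you'd rather positively label the residents, spend the order on Cx3cr1-CreERT2 and amend the protocol. Give tamoxifen at about 75 mg/kg daily for five days, then wait at least four weeks before stroke so labeled monocytes are replaced. I'd skip Ccr2-RFP, as its signal fades when monocytes mature.

While the cross is breeding, you can work up day 3 flow in wild types using CD45, Ly6C and CD49d. Just don't rely on CD45 level, P2RY12 or TMEM119 for the final answer, since activated microglia raise the first and lose the other two.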